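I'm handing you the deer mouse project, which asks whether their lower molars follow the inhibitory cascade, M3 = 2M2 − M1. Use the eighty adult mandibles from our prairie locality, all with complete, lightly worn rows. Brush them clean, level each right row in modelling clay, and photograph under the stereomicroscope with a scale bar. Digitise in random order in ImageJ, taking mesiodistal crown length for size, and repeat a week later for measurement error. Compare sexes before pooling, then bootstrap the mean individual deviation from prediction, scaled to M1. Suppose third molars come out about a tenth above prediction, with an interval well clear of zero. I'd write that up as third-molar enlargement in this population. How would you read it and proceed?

Before interpreting that extra tenth, we should ask what else could produce it. Wear and incomplete eruption are unlikely explanations in adults with complete, lightly worn rows. Levelling limits foreshortening, repeat digitising estimates reading error, and the sexes are compared before pooling. We can reasonably trust the lengths themselves.

But does length represent the size the rule describes? The inhibitory cascade is conventionally expressed in occlusal crown area, and substituting length is safe only if width stays about constant along the row. In deer mice, the first lower molar is drawn out by a narrow anteroconid, the second is more rectangular, and the third narrows and tapers behind. A millimetre of length therefore represents a different amount of crown in each tooth.

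Let's put some purely illustrative numbers on the board. With lengths of 1, 0.80 and 0.66, the predicted third molar is 0.60, so we see our ten percent excess. Now we give those teeth relative average widths of 1, 1 and 0.91. Their areas become roughly 1, 0.80 and 0.60, which fits the cascade. A third molar only modestly narrower than its neighbours erases the whole finding. The real widths might leave an excess or even reverse it, and the bootstrap cannot tell us, because a shape difference shared by all eighty mice just gives a tight interval around a biased answer.

I'm quite confident that this risk is large enough to hold back the enlargement claim, though I can't say which way the areas will fall. We should make one change, tracing crown areas on the same photographs and running the same analysis on those. If the excess persists, we can report third molars larger than the cascade predicts. Until then, we know only that they are longer than a linear trend in length predicts.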